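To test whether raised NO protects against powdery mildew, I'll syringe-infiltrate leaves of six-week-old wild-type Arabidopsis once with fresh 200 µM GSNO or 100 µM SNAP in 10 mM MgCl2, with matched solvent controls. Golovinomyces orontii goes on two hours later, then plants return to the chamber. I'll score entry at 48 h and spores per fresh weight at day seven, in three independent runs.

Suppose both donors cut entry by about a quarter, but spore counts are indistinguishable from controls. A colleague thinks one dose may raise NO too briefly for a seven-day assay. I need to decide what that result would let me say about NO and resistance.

I start by lining up the two clocks. GSNO and SNAP decompose over hours in an illuminated leaf, and GSNO is also consumed by GSNO reductase. NO itself lasts seconds, so I would expect the added supply to be largely gone within roughly a day. The fungus germinates and attempts entry during that first day, whereas colony growth and sporulation occupy the following six. The treatment therefore overlaps entry but probably misses most of what determines spore yield. A pulse could leave lasting defence changes, but I cannot assume those substitute for continued NO elevation. The colleague's concern is large enough to change the interpretation.

Next I wonder whether the two readouts really disagree. If a quarter fewer colonies formed and each grew normally, spores would fall by about a quarter at most, and by less if colonies compete for space or nutrients. Spore counts are variable enough to hide that, so I would check whether the confidence interval excludes such a reduction.

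I also consider whether the entry effect comes from NO. Two donors with different backbones agreeing is reassuring, although both are nitrosothiols and could act by transferring their nitroso groups directly. Decomposed donors and cPTIO co-treatment would help define the active species.

I would say that a single donor treatment modestly reduces entry, consistent with NO contributing to penetration resistance, with no detectable change in day-seven sporulation. I could not say that raised NO fails to protect later, or acts only at entry, because later elevation was probably never achieved. To test that, I would follow leaf NO or nitrosothiol levels over time and sustain them, using repeated dosing with matched mock treatments, NO fumigation or an NO-overaccumulating line. Dosing must avoid wetting the colonies, which itself harms powdery mildew. Starting one treatment after 48 hours would separate effects on growth from effects on entry.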